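What else must stay constant for a readout to mean what we think? MG132 blocks protein disposal by the proteasome, so an introduced protein normally destroyed there should accumulate. Yet long, strong treatment can lower it, because its messenger RNA falls for unknown reasons.

Similarly, recovery of the enzyme ACAT after inhibitor washout is often judged by how fast cells esterify cholesterol. Cholesterol piles up nearby during inhibition, and the ensuing burst exaggerates recovery. Each intervention shifts something the measurement assumes is fixed.

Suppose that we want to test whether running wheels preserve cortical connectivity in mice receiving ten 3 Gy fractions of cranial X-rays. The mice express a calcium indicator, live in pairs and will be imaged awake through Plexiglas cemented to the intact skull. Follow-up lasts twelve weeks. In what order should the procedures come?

Here the assumed constant is the clarity of an implant that could lie in the beam.

| Intervention | Assumed fixed | Misreading |
|---|---|---|
| MG132 | RNA supply | No proteasomal degradation |
| ACAT inhibitor | Local cholesterol | Excess recovery |
| X-rays | Window clarity | Lost connectivity |

The rows share a logic, not a mechanism. Limited pilot evidence indicates that this course can degrade an implanted window, for reasons unknown. Noisier signals correlate less, so running could seem unable to prevent an injury that is partly optical. Baselines and shams both miss damage that arrives only with treatment.

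The cell experiments call for different assays, but here a different order keeps the window unexposed. Irradiate first and implant afterwards, provisionally 7–14 days after the last fraction. Replace the pretreatment baseline with randomized, age-matched unirradiated cohorts, with and without wheels, implanted on the same schedule. Image all groups around days 28, 56 and 84.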